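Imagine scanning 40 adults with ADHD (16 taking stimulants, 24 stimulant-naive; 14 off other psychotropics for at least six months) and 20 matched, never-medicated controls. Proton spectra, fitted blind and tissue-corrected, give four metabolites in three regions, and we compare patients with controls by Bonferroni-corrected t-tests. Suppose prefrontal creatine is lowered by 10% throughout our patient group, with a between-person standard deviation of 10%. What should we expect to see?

A prefrontal cell continually exchanges creatine and phosphocreatine while its owner waits, enters the scanner and lies still. Proton spectroscopy measures their sum, which turns over far too slowly to change appreciably during a visit. The stipulated deficit should therefore still be present at measurement.

Medication deserves consideration, because some of these cells have experienced stimulants or other psychotropics, whereas no control cells have. For the 16 stimulant users alone to produce a 10% pooled deficit, their creatine would have to fall by 25%. Here the reduction is specified throughout the group, including the 24 stimulant-naive patients, so pooling neither creates nor dilutes it. Drug history bears on its cause, but does not change its detectability.

The remaining risk is that correction for multiple testing hides it. The standard error of the difference is 10% multiplied by the square root of (1/40 + 1/20), or about 2.7%, giving an expected t near 3.65. Twelve comparisons require a two-sided p below 0.0042, corresponding to a t of about 3.0 with 58 degrees of freedom. The observed deficit must therefore exceed roughly 8.2%, taking the stated standard deviation to include measurement noise.

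The likeliest result is a prefrontal creatine reduction near 10% that survives Bonferroni correction, with a typical uncorrected p around 0.0006 and an unadjusted 95% confidence interval of roughly 4.5% to 15.5%. Power is about 75%, so approximately one such study in four would miss the corrected threshold. Treated and stimulant-naive patients should show similar reductions.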